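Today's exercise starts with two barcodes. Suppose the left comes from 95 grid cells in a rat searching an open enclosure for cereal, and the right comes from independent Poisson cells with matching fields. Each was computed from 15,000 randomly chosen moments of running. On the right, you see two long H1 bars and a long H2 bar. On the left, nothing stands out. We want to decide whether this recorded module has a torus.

You cannot tell yet, because this is the picture you would expect even if it has one. Drawing at random flatters Poisson cells and hides much of the structure in real ones, probably by including the unreliable troughs of shared rhythms.

Two more barcodes belong on this slide. Rank each dataset's running vectors by mean activity, keep the highest 15,000, and rerun the unchanged pipeline. Expect the recorded torus to sharpen and the simulated one to fade. Judge the bars against shuffled spikes, and subtract the longest H2 bar's birth from the longest H1 bar's death. You want a clearly positive answer, as coexistence requires.

Then add a final pair as a control. Modulate all simulated rates together with rectified, summed cosines of mean one, using your spectral peaks, typically around 4 and 8 Hz. Sampled both ways, these cells should behave like the rat's.

All six panels, repeated across roughly 20 simulations and draws, are your result. The supporting evidence is narrow, so don't assume this pattern for sleep or mazes.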